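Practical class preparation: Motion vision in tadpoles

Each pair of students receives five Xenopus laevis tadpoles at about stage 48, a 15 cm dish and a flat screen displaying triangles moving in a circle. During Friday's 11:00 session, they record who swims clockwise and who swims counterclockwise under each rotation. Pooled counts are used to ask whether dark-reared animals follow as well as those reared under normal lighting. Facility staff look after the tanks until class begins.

1. At 11:00 on Thursday, rehouse both groups in medium containing no food. Tadpoles fed as usual often stop swimming, and students would misread that as poor sight.
2. Post a "Do not feed" sign through Friday's class, because breakfast would undo the 24-hour fast.
3. Issue dishes without food, since only avoidance training calls for it.
4. Feed when class finishes, as hunger serves no further purpose.
5. Try this timing beforehand, watching for lively, healthy animals, because the best fast length is uncertain.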